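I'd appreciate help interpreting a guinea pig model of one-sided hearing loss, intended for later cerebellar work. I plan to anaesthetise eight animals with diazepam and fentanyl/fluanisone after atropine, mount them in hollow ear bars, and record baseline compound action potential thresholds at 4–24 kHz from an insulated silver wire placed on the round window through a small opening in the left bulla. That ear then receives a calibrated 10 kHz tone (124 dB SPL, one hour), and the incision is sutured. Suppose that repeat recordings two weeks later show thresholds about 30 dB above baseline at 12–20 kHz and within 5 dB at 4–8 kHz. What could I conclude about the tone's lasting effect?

You could conclude that the tone caused a lasting, probably permanent, loss of about 30 dB at 12–20 kHz in the exposed ear, with thresholds at 4–8 kHz spared.

Temporary threshold shift largely resolves within days to two weeks, so little further recovery is likely. The location also fits: intense tones do their greatest damage roughly half an octave above their own frequency, which here means about 14 kHz.

Might opening the bulla and placing the wire have caused the loss instead? Middle-ear fluid or poorer electrode contact sufficient to cost 30 dB should also disturb the 4–8 kHz responses, and yours are within ordinary retest variation. Cochlear cooling or round-window injury can favour high frequencies, but a wire resting on the membrane in a warm animal is unlikely to produce so large a shift across eight ears, whereas an hour at 124 dB readily does.

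You would therefore have a persistent, partial high-frequency hearing loss suitable for the cerebellar work.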